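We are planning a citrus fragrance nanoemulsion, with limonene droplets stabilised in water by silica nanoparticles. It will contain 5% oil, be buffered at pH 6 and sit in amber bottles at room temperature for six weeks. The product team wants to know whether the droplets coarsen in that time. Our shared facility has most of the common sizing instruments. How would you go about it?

You are asking whether a varied population stays the same, and it can change in spread or shape as well as in its typical size. An average taken over everything at once may leave such changes unreported.

Most people would reach for the z-average from dynamic light scattering (DLS). Yet with n-dodecane droplets coated in copolymer nanoparticles, that value can remain level for weeks as the distribution broadens, and the reason is unsettled. Your droplets are also particle-coated, and limonene is soluble enough in water to ripen. I would therefore suspect that the z-average could flatter your product too, though the evidence doesn't extend to silica.

Don't accept a level z-average as proof of shelf life. Measure replicate bottles fresh and weekly by analytical centrifugation, so that droplets are separated by size before detection. Try 1% v/v droplets and 500 to 4000 rpm, adjusting for your material, and use limonene's density to follow relative changes. Overlay the volume-weighted distributions, looking first at width and then at the mean and any coarse population. Run DLS alongside. If the distributions widen beyond replicate scatter while the z-average stays put, you will know that it misses ageing in your product, and the team should be given the distributions.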